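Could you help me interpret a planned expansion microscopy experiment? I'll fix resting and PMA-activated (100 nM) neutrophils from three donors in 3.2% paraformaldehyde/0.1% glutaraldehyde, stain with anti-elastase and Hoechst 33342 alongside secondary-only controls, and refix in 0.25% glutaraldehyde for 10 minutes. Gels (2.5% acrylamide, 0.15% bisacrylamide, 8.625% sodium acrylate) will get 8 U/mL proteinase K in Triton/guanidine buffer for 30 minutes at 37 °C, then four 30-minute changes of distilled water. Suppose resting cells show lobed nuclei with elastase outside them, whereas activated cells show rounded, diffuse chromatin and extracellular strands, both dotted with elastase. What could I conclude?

Expansion microscopy works by tying labels to a swellable gel and then breaking up the structures that would resist swelling. Your second glutaraldehyde fixation allows the antibodies and nearby proteins to be anchored, proteinase K softens the cells, and water expands the charged network roughly fourfold. Long DNA stays entangled in the mesh and moves with it.

Could uneven swelling account for the different shapes? That mainly arises when tough material resists digestion, and isolated neutrophils are thin, soft and readily reached by the protease. Any remaining distortion should be on the order of a few percent, perhaps with occasional breaks in fine strands. To explain your result, it would have to merge nuclear lobes, move DNA outside cells and relocate elastase onto it, all while sparing identically processed resting cells. That is not plausible.

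You could conclude that PMA induced the changes characteristic of neutrophil extracellular trap (NET) formation. Resting cells keep elastase outside their lobed nuclei, as expected for a granule protein. After activation, nuclei lose their lobes, chromatin decondenses and acquires elastase, and elastase-bearing DNA is released. The rounded, diffuse chromatin fits an earlier stage, and the extracellular strands are the NETs themselves. Clean secondary-only controls would support assigning the dots to elastase, although its location alone does not show that it drives decondensation. Report the fraction of cells at each stage for each of the three donors.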